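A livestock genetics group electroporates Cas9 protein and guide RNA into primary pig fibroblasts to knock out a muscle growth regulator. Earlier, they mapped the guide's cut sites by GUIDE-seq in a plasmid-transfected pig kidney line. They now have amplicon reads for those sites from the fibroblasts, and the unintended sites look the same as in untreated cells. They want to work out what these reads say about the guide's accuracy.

Declaring the guide specific would count unsequenced sites as unedited. To appear in these data, a site must break in the kidney line, capture a tag, and then acquire indels in fibroblasts. Fibroblast editing requires neither of the first two events, so all hits can be negative while other sites are edited.

The panel therefore needs a source independent of that line. Search the pig genome for sites with up to three mismatches in the 19 PAM-proximal bases, add the GUIDE-seq hits, and deep-sequence them all in the electroporated fibroblasts and matched controls.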